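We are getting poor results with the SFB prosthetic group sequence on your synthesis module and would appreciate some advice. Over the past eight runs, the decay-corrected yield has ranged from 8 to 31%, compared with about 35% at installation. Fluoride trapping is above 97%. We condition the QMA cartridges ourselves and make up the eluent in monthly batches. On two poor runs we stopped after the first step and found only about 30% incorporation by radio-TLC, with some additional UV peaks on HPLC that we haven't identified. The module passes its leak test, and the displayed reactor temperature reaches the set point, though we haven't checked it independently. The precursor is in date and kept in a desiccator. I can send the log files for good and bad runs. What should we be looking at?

Look first at the eluent and fluoride drying. Your 30% incorporation points to the first step, and good trapping says nothing about how reactive the fluoride is afterwards.

The likeliest cause is a variable base load from aging eluent or cartridge conditioning. Excess base degrades the precursor, which could explain the UV peaks. Make fresh eluent to the original recipe and use a commercially preconditioned QMA, or standardize on 10 mL of 0.5 M potassium carbonate followed by 10 mL of water. Check that over 90% of the activity elutes, and compare past yields with eluent age.

Next is residual water. Open fresh anhydrous solvent, check gas flow and vacuum during drying, and add an azeotropic cycle if needed. A passed leak test won't reveal a weak pump or restricted line.

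Third, check the temperature with a thermocouple in a solvent-filled reactor, as poor heater contact can hide behind a correct display.

Do that check cold, then run the first step alone twice with fresh materials, aiming for roughly 70% or better. If it stays low, compare unheated precursor by HPLC and try a new lot.

Please do send the logs, with eluent dates and chromatograms. Slower evacuation or heating in the poor runs would justify a service visit, while matching traces would favor the reagents.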